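A marker is known to be exclusive only among the alternatives against which it was tested. Elsewhere, it may pick up impostors.

Stool sequencing offers an example. Several genes used to detect a bacterial bile acid pathway turn up in people with short bowel syndrome even when its products are nearly absent. Other bacteria probably contribute similar genes, so a majority vote overcalls the pathway.

Likewise, when rat fat stromal cells are reprogrammed toward myelin-forming cells, a single factor, Sox10, switches on the identity marker O4 without completing the conversion. Counting stained cells exaggerates success. In both cases, a positive signal covers more than its name promises.

**Worked case**

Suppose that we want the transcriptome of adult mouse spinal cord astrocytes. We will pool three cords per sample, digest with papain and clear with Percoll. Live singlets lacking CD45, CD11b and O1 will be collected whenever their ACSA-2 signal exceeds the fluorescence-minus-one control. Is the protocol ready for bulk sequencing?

The protocol equates detectable staining with identity, which lets anything else that stains contribute to the result. ACSA-2 corresponds to the bile acid genes or O4, and weakly stained events to the false positives. Their transcripts could be published as spinal astrocyte specialisations. Unlike the parallels, however, this case may be solved by using the same marker more strictly.

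In adult mouse brain, ACSA-2-intermediate events carry neuronal and endothelial RNA through all these exclusions, despite poor neuron survival. They have distinctive scatter, and high-only collection leaves both signals very low. For cord this is a suspicion, so a pilot must come first. Display high and intermediate events on forward versus side scatter, then compare high-only, combined and unsorted samples by qPCR for Aldh1l1, Snap25 and Pecam1. Check that astrocyte markers are not concentrated in the discarded fraction. If the narrow gate preserves astrocyte signal and depletes the other two, collect only ACSA-2-high cells.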